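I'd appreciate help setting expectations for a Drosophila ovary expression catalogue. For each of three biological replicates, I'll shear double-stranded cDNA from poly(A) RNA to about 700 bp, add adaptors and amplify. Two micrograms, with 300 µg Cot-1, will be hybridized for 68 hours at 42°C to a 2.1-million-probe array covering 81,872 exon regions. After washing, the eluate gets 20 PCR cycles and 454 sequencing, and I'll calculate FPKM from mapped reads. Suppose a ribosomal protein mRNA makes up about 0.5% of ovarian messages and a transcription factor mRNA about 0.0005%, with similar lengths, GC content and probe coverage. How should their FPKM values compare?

The input ratio is 1,000 to 1, and FPKM will preserve it only if capture recovers the same fraction of both transcripts. That requires the abundant transcript's probes to remain mostly unoccupied.

Two micrograms of 700 bp DNA contains roughly 2.6 trillion fragments, giving about 13 billion for the ribosomal protein and 13 million for the transcription factor. The array averages 26 probes per exon region, so a small gene has perhaps 100 features. At a rough one to ten million usable oligonucleotides per feature, its capacity is 100 million to one billion fragments. The abundant target exceeds this by roughly ten to a hundred times, while the rare target remains well below it.

Slow, inefficient hybridization could preserve proportionality despite that excess. However, the abundant target is at roughly half a nanomolar in a few tens of microlitres, and 68 hours should allow substantial occupancy. Cot-1 blocks repeats and does not relieve this limit. The subsequent PCR may add bias, but similar fragment lengths and GC contents make that a smaller concern.

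The ribosomal protein should therefore still have the higher FPKM, but by considerably less than 1,000-fold, plausibly tens to a few hundredfold. The exact compression depends on probe capacity and capture efficiency, and FPKM normalisation cannot undo it. The captured library is useful for detecting rare transcripts, while relative abundance should come from uncaptured sequencing or qPCR of the pre-capture material.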